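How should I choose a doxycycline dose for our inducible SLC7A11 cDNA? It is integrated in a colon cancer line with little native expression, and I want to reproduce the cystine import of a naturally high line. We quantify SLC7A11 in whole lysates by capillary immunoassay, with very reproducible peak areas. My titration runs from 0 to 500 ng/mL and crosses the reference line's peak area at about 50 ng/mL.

The usual choice would be the dose where peak areas meet, but that will probably leave import too low. Like a blot, your instrument counts SLC7A11 whether or not it reaches the surface. Protein from an added cDNA tends to give less transport than the same amount of native protein, possibly because other transporters compete with it for SLC3A2.

Repeat the titration with uptake as the readout, including several doses above 50 ng/mL and keeping induction time fixed. Run the reference alongside, plus parental cells with and without doxycycline. Give unstressed cells [14C]cystine for an interval within the linear range, and verify that erastin blocks the signal.

Plot background-subtracted counts per cell, relative to untreated parent, against dose. Use the dose at which this curve reaches the reference, even though the protein peak will probably be larger. Confirm that peroxide sensitivity also resembles the reference's.

If uptake plateaus too early, try co-expressing SLC3A2. The shortfall is documented in only a few tagged lines, so your own curves must establish its size.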